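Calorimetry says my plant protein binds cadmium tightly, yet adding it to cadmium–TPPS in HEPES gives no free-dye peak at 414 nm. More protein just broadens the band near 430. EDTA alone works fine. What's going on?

My best bet is that your protein binds the porphyrin itself, which 0.1% SDS can suppress. TPPS is strongly anionic and sticks to many proteins, which can red-shift and broaden its Soret band. The protein could be removing cadmium and then binding the freed dye so that it resembles the 432 nm complex, or holding intact Cd–TPPS.

To check, add the protein to metal-free TPPS in the same buffer, with and without SDS. If the 414 nm band shifts or broadens without detergent, dye binding is confirmed. Starting at 0.1%, find the lowest SDS concentration that keeps it at 414 nm at your highest protein load. Add that to preformed Cd–TPPS and repeat the assay against a matching protein-free blank. Also add EDTA to the protein and Cd–TPPS mixture, which should now give a clean 414 nm peak.

SDS may unfold your protein, so a negative remains inconclusive. Alternatively, try 150 to 300 mM NaCl to weaken the interaction, repeating the controls because chloride also complexes cadmium. A raised baseline at 700 nm suggests aggregation, so spin the sample and look for a coloured pellet.

If free TPPS is unaffected, transfer may be slow, or the sites may be oxidised or already occupied. Follow the spectrum for an hour or two using fresh metal-free protein in excess over total cadmium. If it binds through cysteines, reduce and desalt it first, since DTT competes for cadmium.

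Should dye binding persist, switch to competition with a different indicator, such as PAR or mag-fura-2, or use equilibrium dialysis with ICP-MS. This result alone doesn't contradict your calorimetry.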